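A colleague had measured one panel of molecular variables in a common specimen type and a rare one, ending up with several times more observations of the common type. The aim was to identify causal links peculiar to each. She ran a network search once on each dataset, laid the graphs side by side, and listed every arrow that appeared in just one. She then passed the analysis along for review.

Such datasets arise because availability decides how much gets measured. The plentiful type then reveals faint links that go undetected in the scarce type, even when both have them. Her list mixes these with real differences.

She should refit many times and record each arrow's frequency in three collections: full-size bootstraps of the common type (A), full-size bootstraps of the rare type (B), and subsets of the common type drawn without replacement at the rare type's size (C).

Common-only arrows should be ordered by A − B. Using C here looks fairer, but usually sacrifices more true differences than the reduced bias is worth. Rare-only arrows should be ordered by B − C. In that direction, shrinking the common dataset tends to reduce the subtracted term while leaving the rare type's evidence intact, so AUROC generally holds or rises.

Faint shared links can still score highly as common-only. Before reporting, she should simulate known networks at her sample sizes, check AUROC and precision-recall area in each direction, and set her thresholds there.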